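Three HA tags add just 27 epitope residues to the tail of the human ion channel TRPM2. The channel still arrives at the cell surface, but its response to peroxide almost vanishes, probably because the neighbouring gating domain is disturbed. So a tagged protein can pass the obvious inspection and still have lost something.

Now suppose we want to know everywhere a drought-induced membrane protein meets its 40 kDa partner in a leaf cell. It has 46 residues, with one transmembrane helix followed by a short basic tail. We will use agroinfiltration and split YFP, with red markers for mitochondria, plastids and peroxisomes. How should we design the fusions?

Whatever we build, we will be hanging something large next to a potential working surface, and a crowded surface may go unrecognised. For the channel, that region controls opening. Here, the basic tail may specify an address. Our reassuring observation would be yellow fluorescence, and we could admire it while an entire organelle was missing from the picture.

Shortening the tag helps the channel, but picking our smaller fragment won't settle matters. Reciprocal pairings can both shine and show you different organelles. So build both, and cross them with the three markers: six mixes, plus controls. Test each end of the small protein. Infiltrate at a total OD600 near 0.3, image live at three days, and titrate to learn whether the locations depend on expression.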